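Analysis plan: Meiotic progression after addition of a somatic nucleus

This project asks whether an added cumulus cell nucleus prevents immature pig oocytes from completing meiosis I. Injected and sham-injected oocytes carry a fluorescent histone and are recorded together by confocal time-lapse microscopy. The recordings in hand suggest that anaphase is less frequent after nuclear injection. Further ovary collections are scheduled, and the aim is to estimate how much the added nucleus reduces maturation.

The primary estimate will come from unrecorded oocytes, because an added nucleus could lower tolerance of imaging and produce a gap even under identical acquisition settings.

Within each collection, both treatments will be randomized to microscope or incubator, with handling otherwise matched. All four arms will be scored simultaneously for polar bodies, with segregation verified on spreads. We will report sham minus injected proportions for each location, and the difference between those deficits, with confidence intervals. Only the incubator deficit will be called intrinsic. If its interval excludes a meaningful effect, the arrest will be described as imaging-dependent.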